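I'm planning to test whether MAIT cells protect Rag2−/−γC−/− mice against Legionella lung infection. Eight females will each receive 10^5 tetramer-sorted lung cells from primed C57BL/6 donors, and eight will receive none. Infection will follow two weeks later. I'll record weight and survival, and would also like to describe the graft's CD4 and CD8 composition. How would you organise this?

Your protection data will come from whatever grows in those mice over the fortnight. That includes stray conventional T cells, which expand from less than 1% to almost a tenth of the graft, so sorting alone cannot establish MAIT-mediated protection.

Inject 0.1 mg anti-CD4 together with 0.1 mg anti-CD8 intraperitoneally on day 2, and once more on day 5 or 6. Conventional cells become undetectable. You will still have CD4+, CD8+ and double-negative MAIT cells to describe, with little change in eventual MAIT frequency.

Dose your no-cell group too. The antibodies alone have no apparent effect on weight loss or survival in this model.

First, put one sort into treated and untreated pilot mice. At two weeks, verify clearance of tetramer-negative T cells and compare absolute subset numbers, since percentages may disguise losses. Rule out residual antibody masking any missing stain. Improve sorting or depletion if contaminants survive, and report any reduced subset. With purity confirmed, start your treated cohort on day 14 and analyse all three subsets.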